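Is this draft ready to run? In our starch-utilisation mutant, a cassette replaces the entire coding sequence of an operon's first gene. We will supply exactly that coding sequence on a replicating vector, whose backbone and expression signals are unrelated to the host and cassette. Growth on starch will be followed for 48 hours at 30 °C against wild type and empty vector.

Comments: Restoring one member of an interrupted unit can sometimes restore its neighbours too. Complementing plasmids can switch downstream genes back on, probably by crossing over with the chromosome, so that the supplied gene gets undeserved credit.

Such a crossover needs sequence common to both molecules. Your mutant has lost everything in the insert, and the rest of the plasmid is foreign. With no shared stretch, that route is closed, and the plan can proceed.

1. Confirm the construct's sequence and transform the mutant.
2. Grow triplicate starch cultures with the planned controls.
3. If only the construct restores growth, conclude that the supplied gene suffices for rescue.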